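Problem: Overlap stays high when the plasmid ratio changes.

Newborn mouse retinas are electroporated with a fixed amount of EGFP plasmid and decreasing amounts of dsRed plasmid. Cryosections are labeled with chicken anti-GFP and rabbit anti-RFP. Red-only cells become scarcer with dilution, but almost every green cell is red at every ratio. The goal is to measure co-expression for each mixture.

Possible cause: The anti-RFP may be detecting EGFP, making green cells red however little dsRed plasmid they received. This can occur with rabbit anti-RFP, but its prevalence and its strength in tissue are uncertain.

Diagnosis: Electroporate retinas with each plasmid separately, and match the experimental fixation, full antibody cocktail and exposure. The EGFP-only retina matters most, because any red in it is false. Check both weakly and strongly green cells. If they are red, stain an adjacent section without anti-RFP. Suspect the primary if the red goes away. Otherwise, investigate secondary binding, channel leakage and autofluorescence.

Remedy: Change an offending antibody and rerun the single-plasmid samples. Choose a cutoff at which EGFP-only cells are negative and dsRed-only cells are still found, then rescore freshly stained sections at every ratio. You can also score native dsRed, at the cost of missing low expressers. To view native and antibody signals in the same cells, detect anti-RFP with a far-red secondary, since a red one would overlap the protein's own emission.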